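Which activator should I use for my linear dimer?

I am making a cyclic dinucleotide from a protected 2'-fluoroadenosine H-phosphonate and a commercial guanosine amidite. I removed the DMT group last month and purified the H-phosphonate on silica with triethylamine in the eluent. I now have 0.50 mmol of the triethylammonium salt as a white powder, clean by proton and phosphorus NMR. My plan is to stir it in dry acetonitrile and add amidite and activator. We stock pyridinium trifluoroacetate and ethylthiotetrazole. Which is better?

You probably need neither. Put the powder through the dichloroacetic acid and pyridine steps normally used for detritylation, even though its DMT is gone. Isolated triethylammonium salts can be nearly insoluble in acetonitrile, and neither of your activators would cure that. The treatment can give a residue that dissolves and couples by itself, probably because leftover pyridinium dichloroacetate activates the amidite.

After confirming that your protecting groups tolerate the acid, proceed as follows for 0.50 mmol.

1. Dissolve the powder in 6 mL of dichloromethane. Add 90 µL of water (10 equivalents) and 6 mL of 6% dichloroacetic acid in dichloromethane (about 9 equivalents). Stir for 10 minutes.
2. Add 0.73 mL of pyridine (about 18 equivalents).
3. Evaporate, then co-evaporate three times with anhydrous acetonitrile. Do not wash it or run a column, which could remove the pyridinium salt or return you to the triethylammonium form.
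4. Take up the residue in 1.25 mL of anhydrous acetonitrile, about 0.4 M. See that it dissolves before you spend any amidite.
5. Add 0.65 mmol of amidite in enough dry acetonitrile to make 5 mL in total. Stir for 10 minutes at room temperature without adding activator.
6. Check by phosphorus NMR for the phosphite triester near 140 ppm and the surviving H-phosphonate near 0–6 ppm. If the reaction has stalled and solid is present, work on solubility first.
7. Oxidize with 1.5 mmol of tert-butyl hydroperoxide for 30 minutes, then do your usual quench, detritylation and cyclization.

The evidence for this is narrow and qualitative, so I cannot tell you how much skipping it would cost with your compound. If a little of your powder dissolves freely at 0.1 M in dry acetonitrile, an ordinary activator may be fine. Run both routes on a small scale before dropping the treatment.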